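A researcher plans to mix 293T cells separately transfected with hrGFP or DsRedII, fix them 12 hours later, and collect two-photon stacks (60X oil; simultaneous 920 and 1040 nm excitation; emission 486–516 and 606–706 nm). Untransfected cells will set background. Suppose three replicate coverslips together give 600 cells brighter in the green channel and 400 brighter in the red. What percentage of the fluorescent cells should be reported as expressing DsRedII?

I start with the fact that the cells were transfected separately, so each fluorescent cell should contain one protein. Calling cells by their brighter channel works unless something reverses that ranking.

The lasers could do more than their intended jobs, since 920 nm light excites DsRedII somewhat and 1040 nm light may weakly excite hrGFP. That would limit independent adjustment of the signals, but a protein's emission colour does not depend on which laser excited it. hrGFP emits very little at 606–706 nm, and mature DsRedII emits almost nothing at 486–516 nm. With windows 90 nm apart, misclassification would require an extreme imbalance in detection, so I dismiss this.

The label itself deserves thought, because DsRed proteins mature relatively slowly and can form a green-emitting species. Could a DsRedII cell look green after 12 hours? DsRedII matures faster than the original protein, and green subunits transfer much of their energy to red neighbours in the tetramer. I would expect some young, weakly expressing cells to fall below background, but few to be clearly brighter in green. That matters for estimating transfection efficiency, but much less for classifying cells that are already fluorescent.

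Then I consider the handling. Aldehyde fixation can dim the proteins and add greenish autofluorescence, while the mountant can alter brightness. Identically treated untransfected cells account for the added background, and modest dimming will not reverse such a large colour contrast. The oil stays outside the coverslip and causes little aberration through a monolayer. Leftover transfection complexes might give a few cells both plasmids after mixing, but hardly enough to move the proportion appreciably.

I would report 400 out of 1,000, or 40% of the fluorescent cells, as expressing DsRedII. This describes detectable expression at fixation and needs no correction for cross-excitation.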